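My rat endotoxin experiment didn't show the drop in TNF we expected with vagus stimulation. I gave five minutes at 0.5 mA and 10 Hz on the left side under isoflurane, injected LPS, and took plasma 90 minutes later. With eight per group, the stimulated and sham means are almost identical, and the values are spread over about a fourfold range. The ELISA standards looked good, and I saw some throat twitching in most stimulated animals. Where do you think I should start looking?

I'd start with the variability of the LPS response and with what your shams experienced. With a fourfold spread, eight per group will reliably detect only a reduction of roughly 60% or more, so near-identical means argue against a large effect but leave room for a moderate one. First plot individual values by day, treatment order and anesthesia time, which costs no animals.

Then I'd work through these in order:

- The LPS challenge may be inconsistent. Intraperitoneal injections sometimes end up in gut or fat, so go intravenous if you can, using one lot, well-vortexed aliquots and the same time of day. Pilot about 0.1 to 1 mg/kg for a submaximal response. Sampling at 90 minutes is appropriate.

- The shams may already be suppressed. Handling the vagus can lower TNF by itself, and isoflurane blunts the response too. Match anesthesia depth and duration, hold temperature at 37 °C, and leave the sham nerve undissected.

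- Stimulation may have been uneven. Throat twitching suggests activation of large laryngeal fibers or spread to nearby muscle, but doesn't establish that you recruited the anti-inflammatory pathway. Keep the contacts insulated from pooled fluid, and check delivered current, especially in any rat that doesn't twitch. A brief stronger test train that slows the heart confirms capture, although the TNF effect doesn't require bradycardia.

- The samples may have been outside the assay's useful range despite good standards. Rerun a few at two or three dilutions and check that the corrected values agree.

The quickest way to separate these is that ELISA rerun followed by a small LPS pilot comparing anesthesia alone, your current sham and verified stimulation. If both operated groups fall below anesthesia alone, suspect the surgery. If all three are low, look at the LPS and isoflurane.

If the controls are tight and stimulation still does nothing, try 1 mA with 200 to 250 µs pulses, then size the main experiment from the new variance.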